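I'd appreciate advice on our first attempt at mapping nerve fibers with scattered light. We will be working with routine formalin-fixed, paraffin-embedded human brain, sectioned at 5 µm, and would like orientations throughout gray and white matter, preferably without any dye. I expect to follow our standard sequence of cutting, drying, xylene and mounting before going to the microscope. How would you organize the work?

Go to the microscope straight after drying, with the paraffin in place. Both tissue types give orientations at that stage, whereas after xylene, in at least some sections like yours, only white matter does. Give the waxed slides their own exposure because they are so bright. As a guide, one setup uses 7 ms for them and 125 ms for other slides, but tune yours. You can stain and rescan later, which regains some gray matter orientations, though possibly not the full map. Since you want dye-free results, make the paraffin scan your primary measurement.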